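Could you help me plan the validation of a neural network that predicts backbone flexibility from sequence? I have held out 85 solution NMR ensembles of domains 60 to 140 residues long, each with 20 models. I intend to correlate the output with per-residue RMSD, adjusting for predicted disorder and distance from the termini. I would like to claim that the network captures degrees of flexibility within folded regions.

Rest that claim on beating a secondary structure rule. Loops usually vary more than helices and strands even in folded regions, so a mere loop detector could survive both your adjustments.

Run PSIPRED on each sequence and assign helix = 1, strand = 2 and coil = 3. For the reference, superpose the models in sliding ten-residue windows and average each residue's RMSD over the windows containing it.

Within each domain, calculate Spearman's ρ against that reference for the network and the rule, averaging tied ranks. Take d = ρ(network) − ρ(rule). Report both median correlations, median d and a Wilcoxon signed-rank test. You need a significant positive difference, since a higher median can arise by chance.

For perspective, run CABSflex on one model per domain and score it identically. Expect only about 0.7 even with the structure known. Report the fractions of domains where your network reaches 0.6, which is very good, and 0.7, which is excellent.

Success would show better ranking of local ensemble variability. Amplitudes and timescales require data such as relaxation measurements.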